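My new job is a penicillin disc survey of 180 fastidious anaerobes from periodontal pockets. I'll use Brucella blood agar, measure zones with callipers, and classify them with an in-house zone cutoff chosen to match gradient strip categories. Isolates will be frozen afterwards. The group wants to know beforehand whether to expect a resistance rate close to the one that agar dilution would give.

The cutoff is two steps removed from the reference: one convenient test has been tuned to imitate another. A calibration like that can pass on the first test's bias, and good agreement between the two would say nothing about an error they share.

So I need to know how the strips behave. With penicillin and fastidious anaerobes, they tend to read lower than agar dilution, and can miss about half of the resistant isolates. That size rests on little evidence. If our cutoff reproduces those calls, my rate will also be low, and we could mistake that for scarce resistance.

I can't be sure of this for discs. The cause of the strip error is unknown, and zones may have errors of their own. I'll tell the group to suspect an underestimate, without putting a number on it.

Checking against more strips would settle nothing. I'll thaw the disc-susceptible isolates as well as the resistant ones and run agar dilution, with doubling concentrations spanning the breakpoint, about 100,000 colony-forming units per spot, reference strains and 48 hours of anaerobic incubation. A sound cutoff should miss at most 3% of the reference-resistant isolates. Whatever it does, the agar dilution rate is the one I'll report.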